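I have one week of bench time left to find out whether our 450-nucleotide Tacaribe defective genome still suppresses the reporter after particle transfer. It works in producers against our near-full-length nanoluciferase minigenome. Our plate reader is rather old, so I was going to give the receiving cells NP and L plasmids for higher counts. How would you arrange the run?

Base your answer on receiving cells that get no plasmids, and let nanoluciferase provide the sensitivity. Extra NP and L can make inhibited samples look normal, most likely by easing competition for those proteins.

Use producer doses at which halving NP and L clearly reduces the signal. Harvest at 72 hours from wells with the defective genome, without it, and lacking L. Apply each harvest to both untransfected and helper-transfected cells, include dilutions of the uninhibited control, and read after another 72 hours.

Your reader is adequate if that control, on untransfected cells, stands well clear of the no-L wells and declines with dilution. Then calculate the with/without ratio separately for each cell condition. Suppression that appears only in untransfected cells points to carryover hidden by helpers. Keep both conditions, since this masking has been little tested.

Should helpers prove essential, scale them by well area, titrate, and recheck dilution before accepting a negative. Save particles to measure both RNAs, although distinguishing poorer delivery from ongoing competition will also require matched minigenome input.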